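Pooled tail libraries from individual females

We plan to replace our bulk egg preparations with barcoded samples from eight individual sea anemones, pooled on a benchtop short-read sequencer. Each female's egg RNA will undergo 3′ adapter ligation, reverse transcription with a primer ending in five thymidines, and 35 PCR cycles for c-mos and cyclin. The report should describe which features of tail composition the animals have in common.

The usual approach is to accept any feature that recurs in every animal, but all eight samples pass through one workflow and share its biases. Expect uridine about as often as adenosine at the first tail position, a level that is probably too high.

1. Reserve RNA from each sample before ligation, so that a second method can examine the same material and stage.
2. Prepare ribodepleted RNA-seq from it without adapter-anchored, gene-specific PCR. This is the essential step. Deeper sequencing repeats the original biases, and Sanger clones still share ligation and RT-PCR.
3. Merge the amplicon read pairs and extract the bases between UTR and adapter. Check the boundary against the genome to keep encoded bases out of the tail.
4. Divide the uridine count at each position by the number of tails reaching it. Do not estimate U-ended tails, because this primer selects molecules ending in adenosine.
5. Make the same calculation from RNA-seq reads spanning the junction. A few dozen per transcript can tell nearly half from a few percent.
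6. Compare the presence, frequency and position of non-A bases, adding direct RNA sequencing if material allows. It can disagree sharply with RNA-seq on frequency, so neither is the reference answer.
7. To test the workflow itself, spike in a synthetic RNA with the target's UTR end and a pure A tail. Junction uridine near the sample's level shows that the workflow can account for the signal. A clean spike still leaves the egg signal needing independent support.

If the peak appears only in amplicons, it is safe to write, "Amplicon reads showed first-position uridine enrichment that an independent method did not confirm." It would go too far to say that half the mRNAs are uridylated, that PCR errors made the peak, or that no real uridine exists. In that case, use the first wording and propose no mechanism.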